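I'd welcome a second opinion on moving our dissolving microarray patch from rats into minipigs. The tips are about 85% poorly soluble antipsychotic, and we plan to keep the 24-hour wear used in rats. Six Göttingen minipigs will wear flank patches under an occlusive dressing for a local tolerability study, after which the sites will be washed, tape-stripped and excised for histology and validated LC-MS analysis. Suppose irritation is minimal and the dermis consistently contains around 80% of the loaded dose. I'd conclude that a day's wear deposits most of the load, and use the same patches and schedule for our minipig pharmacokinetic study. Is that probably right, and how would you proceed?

Pig skin is thicker and tougher than rat skin, and tips that are 85% poorly soluble drug contain little polymer to help them disperse. Beforehand, I would have worried about shallow insertion or tips coming away with the backing after a day. Either would give low skin recovery, however, and the supposed result is consistently around 80%.

Could that number reflect drug that never went in? Surface residue can inflate a skin extract, but these sites will be washed and tape-stripped, and the measurement is in dermis. A little might survive in follicles or puncture openings, yet I struggle to make that account for most of the dose across six animals. Validated LC-MS makes interference unlikely, and incomplete extraction or absorption during wear would make me underestimate delivery.

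The assay cannot distinguish dissolved drug from solid particles or embedded tip fragments. Does that undermine the conclusion? It would if the claim were that 80% had been absorbed, but the claim is deposition, and solid drug left in the dermis is the depot such a patch should create. Some superficial material could be shed during healing, and release may be slower than in rats. Those affect the extent and rate of absorption, which are what the pharmacokinetic study exists to measure.

Occlusion probably helps hydrate the tips, but it carries over if the application stays the same. Marked inflammation could alter uptake, though minimal irritation, with histology available to support it, makes that a small concern. The evidence also comes from the intended species, patch and wear time, so I am no longer leaning on the rats.

I think the conclusion is very probably right. I would go ahead with the pharmacokinetic study as planned, using the same patches, flank site, dressing and 24-hour wear, with the usual sampling duration for a slowly dissolving depot.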